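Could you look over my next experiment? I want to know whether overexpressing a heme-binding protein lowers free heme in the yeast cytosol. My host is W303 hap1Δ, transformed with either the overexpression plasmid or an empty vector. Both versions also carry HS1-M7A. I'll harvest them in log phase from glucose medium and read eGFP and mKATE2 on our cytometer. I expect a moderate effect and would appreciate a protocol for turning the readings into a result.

Go ahead with M7A. It becomes a poor reporter of decreases when Hap1 is functional, as in ordinary W303, because free heme is then low enough to leave it nearly empty. Your host has HAP1 deleted, so expect roughly 25-60% occupancy, with room to move either way. The high-affinity HS1 would be almost saturated and could hide a moderate drop.

1. Grow several independent transformants of each type in the same selective glucose medium, and harvest at matched densities. Include cells without the sensor to measure autofluorescence.

2. Prepare calibration samples for both the overexpressing cells and the vector control. Deplete heme with succinylacetone to obtain R_empty. Permeabilize another portion and saturate it with hemin to obtain R_full.

3. Acquire everything at the same instrument settings. Gate on single cells expressing the sensor, subtract background, and calculate R as eGFP divided by mKATE2.

4. Compute occupancy for each culture as (R − R_empty)/(R_full − R_empty). Heme quenches eGFP, so sequestration should raise R and lower occupancy.

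5. Check that the vector control sits comfortably between the limits, with a downward range well above replicate scatter. The range I quoted is only a planning guide. If the control is surprisingly high, consider peroxide and check catalase activity.

6. Report the difference in percentage points of occupancy, with a confidence interval that treats cultures as the replicates. Avoid converting to concentration, since that depends on an assumed affinity and heme oxidation state.

7. Measure total heme in parallel samples. A binding protein could lower the free pool while the total holds steady or rises.

Both groups share the same deletion, so their comparison is already matched for HAP1. A reproducible fall in M7A occupancy can be read in the usual way, as less free cytosolic heme.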